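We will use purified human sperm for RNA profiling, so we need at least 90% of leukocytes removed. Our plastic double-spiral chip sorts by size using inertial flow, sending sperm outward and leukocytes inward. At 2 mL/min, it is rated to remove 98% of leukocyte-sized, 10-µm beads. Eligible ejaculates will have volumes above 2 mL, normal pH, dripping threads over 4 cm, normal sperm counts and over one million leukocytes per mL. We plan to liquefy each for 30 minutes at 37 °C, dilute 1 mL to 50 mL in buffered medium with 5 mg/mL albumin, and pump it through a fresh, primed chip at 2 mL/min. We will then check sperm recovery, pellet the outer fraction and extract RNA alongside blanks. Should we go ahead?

Threads longer than 2 cm after liquefaction indicate abnormally viscous semen, so a criterion of over 4 cm selects markedly hyperviscous samples. Thread formation also signals elasticity from long, stretchable molecules. This commonly persists despite 30 minutes at 37 °C, and the bead rating may not apply to such a fluid.

Fiftyfold dilution should bring bulk viscosity close to that of the medium. It also lowers sperm to a few million per mL or fewer, making crowding unimportant. Albumin is compact and adds little viscosity at 5 mg/mL, while helping to limit sticking. None of these should upset sorting.

Elasticity is harder to dilute away. At 2 mL/min, channels of typical dimensions produce shear rates around ten thousand per second, so molecules that relax in only a fraction of a millisecond can still be stretched. The resulting forces can shift cells from the positions set by inertial lift and the spiral's secondary flow. Mucous strands may also survive dilution without dispersing, carrying trapped cells or disturbing the outlet split. Either effect could send leukocytes outward with the sperm. Real leukocytes are also softer and more variable than beads, which may use up some of the margin between 98% and 90%.

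The planned checks would miss this failure. Sperm recovery can be excellent despite poor leukocyte removal, and blanks reveal only contamination from reagents and handling. Each leukocyte holds roughly a hundred times as much RNA as a sperm, so modest carryover could substantially distort the profile.

Do not go straight from the chip to extraction on the strength of the bead rating. Failure is a credible risk, though far from certain at this dilution. First pellet the diluted cells, discard the seminal plasma with the supernatant, and resuspend them in fresh medium until no threads form. Then count CD45-positive cells in each sample's input and outer fraction, and extract RNA only where total leukocytes have fallen by at least 90%.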